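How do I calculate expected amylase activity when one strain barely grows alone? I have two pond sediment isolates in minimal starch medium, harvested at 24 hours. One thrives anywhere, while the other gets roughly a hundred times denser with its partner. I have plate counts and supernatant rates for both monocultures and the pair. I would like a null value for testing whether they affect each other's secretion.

You need to measure what the weak strain makes at that higher density without its partner present. Amylase activity can flatten out as cells multiply, so scaling its solo output a hundredfold could hugely inflate your null and fake suppression.

Feed it graded doses of the partner's spent medium, beginning around 1:40 to 1:10. Ultrafilter that medium first (30 kDa works for amylases above 50 kDa) and check that no activity remains. Try another donor too, because differing curves would mean that density alone doesn't determine output.

Make a density series for the strong strain as well, since losing cells may barely lower its activity. Cover solo and paired counts, with the same starch and 24-hour harvest.

Fit rate = un/(K + n), where n is density, u the maximum and K the density giving half of it, and see whether it beats a proportional line. Provided rates add in mixed supernatants, your null is the sum of both curves at the paired counts. Show the plain monoculture sum too. Curves can still overpredict with rescued strains, so interpret a shortfall cautiously.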